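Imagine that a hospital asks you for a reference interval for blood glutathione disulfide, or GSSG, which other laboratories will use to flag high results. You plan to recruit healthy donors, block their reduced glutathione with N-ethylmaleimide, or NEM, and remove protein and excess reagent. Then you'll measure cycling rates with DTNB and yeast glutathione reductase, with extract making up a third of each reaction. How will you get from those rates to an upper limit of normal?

Your limit depends on how you remove the NEM. Use the customary dichloromethane with unextracted standards, and the whole distribution can come out about twofold low. A laboratory measuring accurately would then flag healthy people, and recruiting more donors would never fix it.

With neutralized GSSG standards, dichloromethane costs about half the rate. Chloroform costs somewhat more, and ethyl acetate is worst. Octanol preserves nearly all of it. The size of the other solvents' losses in acidic blood extracts is unsettled, so please don't just multiply by two. The octanol procedure does agree with HPLC in human blood.

Why the difference? Probably some solvent dissolves in the aqueous layer and inhibits the enzyme. But the solvents might instead leave different amounts of NEM or acid behind. Octanol works on either account.

So here is what you do. Dilute fresh blood tenfold in hypotonic buffer and block at once with about 2 mM NEM for two minutes. Add 5 microliters of 60% trichloroacetic acid per 150 microliters, and centrifuge. Don't substitute perchloric, sulfosalicylic or metaphosphoric acid, because they slow cycling much more, even after neutralization.

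Now shake about 150 microliters of supernatant with 750 of octanol for two minutes. Spin for thirty seconds and throw away the top layer, which is the octanol. Do that three times in all. You needn't evaporate anything. Add the aqueous layer to 350 microliters of 0.2 molar phosphate, pH 7.4, with 5 microliters of 2 molar Tris base, and run the assay.

Take your standards through every one of those steps. Matched standards should correct for a slower rate, but they can't give you back signal, and your healthy donors have little GSSG to begin with.

Finally, subtract blanks, convert rates to concentrations and account for dilution. Take the 2.5th and 97.5th percentiles of those octanol-based values as your interval.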